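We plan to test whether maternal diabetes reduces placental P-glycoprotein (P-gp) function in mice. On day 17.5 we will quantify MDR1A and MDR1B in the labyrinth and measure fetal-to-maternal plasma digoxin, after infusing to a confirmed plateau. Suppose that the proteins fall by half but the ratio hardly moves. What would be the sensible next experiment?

**Best answer:** The standard suggestion would be that you sampled too early, but a confirmed plateau disposes of that. Ask instead whether your tracer has to cross the membrane where the protein works. In a barrier of interconnected cells it may not, and a transporter has little influence over molecules that never reach it.

Mouse P-gp sits where two syncytial layers meet. Digoxin permeates membranes poorly and is about 1.3 nm wide, so it probably threads the roughly 1.4 nm gap junctions linking them. Halved activity predicts a rise of under 20%, which you could mistake for compensation by other transporters.

Repeat with paclitaxel, or better, start with it. It is lipophilic and bulkier, at 1.6 nm, and should rise by about three quarters. Give around 3 µg/h subcutaneously for 48 hours, recheck the plateau, and use an assay good to 0.2 ng/mL. Measure its binding in maternal and fetal plasma by equilibrium dialysis, separately for diabetic and control animals, and compare the unbound ratios.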